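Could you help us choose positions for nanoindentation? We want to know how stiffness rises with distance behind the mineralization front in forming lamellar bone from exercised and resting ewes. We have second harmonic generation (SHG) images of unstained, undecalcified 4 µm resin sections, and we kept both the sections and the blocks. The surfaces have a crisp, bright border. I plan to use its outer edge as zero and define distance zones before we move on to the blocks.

Establish zero from mineral before defining any zones. Your bright border is probably deep osteoid, which can outshine mature bone although it is unmineralized and has far fewer fibrils. Ordered collagen molecules suffice for SHG, and mineral possibly attenuates the signal behind them. Your proposed zero would sit roughly 8 µm too far out, so the first zone could contain soft osteoid. The width varies, and if exercise changes it, you could mistake that for slower stiffening. Subtracting a constant will not help.

1. Check that each frame includes border and bone without saturation. If necessary, reimage at 910 nm with 450–460 nm detection, setting gain on the border.

2. Map calcium and phosphorus on those same sections. This matters most, because even consecutive cuts differ at this scale.

3. Match osteocyte lacunae to align the maps with SHG. Matching outer edges would erase the offset you need to find.

4. Mark the adjoining band with SHG but little mineral as provisional deep osteoid. Under rotating crossed polarizers it should show birefringence continuous with the lamellae, which superficial osteoid lacks. Some surfaces will have no deep band.

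5. Set zero where calcium begins to rise, using one rule for both groups. Give the gradient, about 10 µm wide, its own zone.

6. Calculate (osteoid intensity − background)/(bone intensity − background) in similarly oriented neighboring regions outside that gradient. Expect a value above one, but verify it across your ewes, because the evidence is sparse.

7. If you intend to relate stiffness to fibril content, assess fibrils by transmission electron microscopy.

Finally, polishing exposes a different plane, so map mineral on each indented block face too. Assign every indent its distance from that face's own front, and compare the curves with the ewe as the experimental unit.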